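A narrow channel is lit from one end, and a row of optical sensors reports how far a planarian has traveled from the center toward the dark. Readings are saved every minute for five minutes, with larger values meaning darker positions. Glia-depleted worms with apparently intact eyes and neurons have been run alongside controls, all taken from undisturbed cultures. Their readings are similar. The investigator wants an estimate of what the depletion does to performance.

Most people would subtract the control mean from the depleted mean and stop. To see what that misses, consider how each reading arises.

Let rested controls average M and rested depleted worms M − a. The gap a can be tiny, because glial loss may matter mainly after prolonged neural activity. Suppose sustained stimulation and retesting shift both groups by s, and cost depleted worms a further amount d. The means become M + s and M − a + s − d.

Since d appears in neither rested mean, no number of rested runs can estimate it. After stimulation, controls have changed by s and depleted worms by s − d, which gives:

(depleted after − depleted before) − (control after − control before) = −d.

To obtain these terms, follow the baseline with 20 minutes of orbital shaking at 50 to 100 rpm, under an LED lamp at 25 to 30 centimeters, without warming. Rerun immediately and retain nonarrivers. A brief stimulus, a recovery pause or discarded failures could each shrink the estimate. These settings have limited support, so verify beforehand that controls keep s near zero.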